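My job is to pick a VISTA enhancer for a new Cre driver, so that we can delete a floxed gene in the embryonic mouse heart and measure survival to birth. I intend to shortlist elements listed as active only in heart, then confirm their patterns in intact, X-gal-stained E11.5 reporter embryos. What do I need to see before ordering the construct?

I need a convincing negative liver, since Cre deletion there would be permanent. Some heart-annotated enhancers are liver-active too, though only expert review and unmeasured single-embryo pictures support this.

I'll rescore the livers with annotations hidden, taking fetal liver accessibility as a tentative guide to where to start. Then I'll section a few apparent negatives beside stained liver-positive and nontransgenic controls. If sections alone reveal reporter stain, every finalist gets sectioned. If they agree with my rescoring, careful whole mounts will do. I'll order only an enhancer that passes.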